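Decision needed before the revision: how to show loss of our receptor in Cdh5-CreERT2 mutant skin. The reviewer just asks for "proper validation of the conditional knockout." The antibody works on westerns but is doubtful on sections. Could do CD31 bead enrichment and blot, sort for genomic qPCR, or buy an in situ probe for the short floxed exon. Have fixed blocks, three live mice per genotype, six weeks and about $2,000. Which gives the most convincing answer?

I'd do CD31 enrichment and blot. It shows loss of the protein in endothelium, using your antibody where you know it works. Saving some cells for genomic qPCR gives you a second line of evidence cheaply.

Practice on spare wild-type skin first, because yield is the main risk. Digest a generous area in about 2 mg/mL collagenase with dispase and DNase for 45 to 60 minutes at 37°C, deplete CD45 cells, then select for CD31. Confirm that one mouse gives a clear band, since digestion can clip surface receptors.

Then process your three mice per genotype individually, ideally at least two weeks after tamoxifen. Blot for the receptor, a loading control and an endothelial marker such as ERG to show comparable enrichment. Keep a tenth of each sample for qPCR of the floxed exon against an undeleted region. Contaminating cells may leave some signal, so run the CD31-negative fraction too. This should fit your budget and take about four weeks.

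If the pilot band is too weak, sort CD31-positive, CD45-negative cells for genomic qPCR instead. A few thousand suffice, though that demonstrates deletion rather than protein loss. A blot of lung endothelium from the same mice would support it.

I'd choose in situ only if the claim depends on a particular vessel or cell type. A short exon usually needs BaseScope, which could consume most of your money.

This driver also recombines in the CD31-negative perineurium around skin nerves, so if those cells might express your receptor, write "deleted in Cdh5-expressing cells" rather than "endothelial-specific."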